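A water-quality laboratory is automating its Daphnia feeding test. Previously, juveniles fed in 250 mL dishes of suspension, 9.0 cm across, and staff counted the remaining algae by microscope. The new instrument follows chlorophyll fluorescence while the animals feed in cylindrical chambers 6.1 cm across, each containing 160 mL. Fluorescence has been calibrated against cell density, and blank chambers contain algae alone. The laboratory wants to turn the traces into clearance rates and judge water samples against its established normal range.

Begin with what produces a trace. If algae grow at net rate k, and N animals each clear F millilitres per hour from volume V, then dC/dt = (k − NF/V)C. Blanks follow dC/dt = kC. With equal starting densities, dividing the solutions cancels k:

F = V × ln(Cc/Cg)/(Nt),

where Cc and Cg are blank and grazed densities at time t.

This appears to account for the container, but F itself depends on shape. In relatively deep, narrow water, Daphnia rest more, swim more slowly and clear less, probably because they meet less food. Blanks cannot cancel that, and it happens with adequate oxygen. Clean water could therefore appear to inhibit feeding.

Deepening lowers clearance and widening generally raises it, so the quantity to preserve is r = h/D, water depth over internal diameter. Substituting h = rD into V = πD²h/4 gives D = (4V/(πr))^(1/3).

1. Find both ratios. The dishes have r near 0.44, and the chambers near 0.90.
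2. Match the dishes. For 160 mL, use chambers about 7.7 cm wide, filled to 3.4 cm.
3. If possible, test both volumes at two ratios and look for an interaction. Absolute depth still changes, and constant-ratio scaling has not been directly validated.
4. Equalise body size, animals per litre, initial food and intermittent mixing.
5. Before reusing the normal range, run dishes and chambers together, with about six grazed vessels and six blanks per geometry, and calculate F. This matters most if the chambers cannot be changed.
6. Confirm that oxygen and blank densities agree across shapes.
7. To examine behaviour, film from two perpendicular directions and divide total distance by total time, including rests. Never convert slower swimming into a clearance correction, because the link is only correlational.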